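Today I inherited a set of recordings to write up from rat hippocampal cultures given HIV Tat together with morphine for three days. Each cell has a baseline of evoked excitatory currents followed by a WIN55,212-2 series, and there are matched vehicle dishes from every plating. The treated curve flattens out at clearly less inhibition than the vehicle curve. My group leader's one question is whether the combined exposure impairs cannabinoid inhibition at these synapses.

Seeing Tat and WIN55,212-2 (WIN) together makes me pause. In this preparation, at least one form of Tat can leave WIN looking entirely normal while responses to 2-AG and THC fall. Since that varies between laboratories, overlapping curves would have sent me to the rig to try both agonists on our own treated and control dishes.

These curves don't overlap, though. The danger is false reassurance from a normal response, and here the maximum is clearly lower. Whatever 2-AG or THC did, inhibition by this cannabinoid would still be impaired, which answers the question I was given.

That leaves the ordinary analysis. I'll make sure access resistance and baselines were stable, normalize each cell to its own baseline, and fit the two groups separately. I'll report the difference in maximal inhibition with a confidence interval, allowing for cells that share a plating. My wording will describe the loss of function without assigning it a molecular cause.

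I'll write it up from the existing WIN recordings as impaired cannabinoid inhibition after combined exposure, and book no extra experiments.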